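A needle entering a medaka egg can stop in the cytoplasm or in the yolk. Custom favours the cytoplasm, where two common promoters yield about equal protein. In yolk, one yields severalfold more than the other, possibly because it is particularly active in the surrounding layer.

Custom can also create a difference. Keep flies in sealed wells with weekly transfers, and certain strains seem short-lived, probably because condensation kills them. They survive better with transfers every two or three days. In both cases, the ranking belongs partly to a setting that nobody meant to study.

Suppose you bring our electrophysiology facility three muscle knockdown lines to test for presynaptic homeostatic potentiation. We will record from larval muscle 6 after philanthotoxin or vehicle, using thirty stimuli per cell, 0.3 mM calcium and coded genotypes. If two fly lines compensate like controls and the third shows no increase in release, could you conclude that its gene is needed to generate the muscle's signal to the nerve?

Several lines would be ranked under one default, which penalises any that tolerate it poorly. They correspond to the promoters or strains, and our saline to the injection site or transfer interval. The resemblance is only one of design, but some muscle knockdowns do fail entirely in low calcium and compensate at the physiological 1.5 mM, through an unknown mechanism. Your third line might be signalling perfectly well.

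Before assigning that role, ask us for two-electrode voltage clamp at 1.5 mM, with the same magnesium, on treated and untreated knockdowns and controls. Request a bath exchange too, with toxin at 0.3 mM and immediate recording at 1.5 mM. If compensation is full in both tests, report calcium-sensitive expression. If only controls compensate, report a requirement across the tested range, leaving the stage open.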